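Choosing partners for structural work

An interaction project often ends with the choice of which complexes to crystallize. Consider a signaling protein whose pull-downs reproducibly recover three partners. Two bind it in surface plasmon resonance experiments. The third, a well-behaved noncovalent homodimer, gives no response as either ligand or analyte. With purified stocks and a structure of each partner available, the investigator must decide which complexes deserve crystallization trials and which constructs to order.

Construct choice depends on which form of the partner binds. A bait can capture lone subunits from lysate through a surface that disappears when the purified protein dimerizes. Exchanging ligand and analyte does nothing to uncover it. The third partner should therefore be examined as a monomer before the list is settled.

Where possible, begin by fractionating untreated lysate by size exclusion. Finding the partner at monomer size by mass spectrometry suggests that lone subunits were available.

Next, amine-couple the dimer with light activation and low density, favoring attachment through one subunit, and record its response. Complete a bait series of about 0.05–25 µM and the reverse experiment, avoiding acidic regeneration.

If both are negative, expose the partner surface to 10 mM glycine for 30–60 seconds, then return to running buffer. Proceed from pH 3 toward pH 2, stopping at the gentlest condition that works. **The immobilized response should level off at half its original value.** For n subunits, expect 1/n. A smaller loss may reflect surviving dimers, multiple tethers, or dissociation during coupling, and leaves the question open.

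Repeat the bait series on the halved surface. With one site per subunit, Rmax = remaining response × bait mass / subunit mass.

Confirm that unrelated analytes do not bind and that bait does not stick to an unrelated acid-treated protein. Then pass partner peptides of 15–20 residues, taken from within and outside the interface, over immobilized bait. Screen at 20 µM and titrate any that bind.

Specific, concentration-dependent binding to the monomer alone argues against crystallizing bait with intact dimer. A binding interface peptide is a more sensible starting construct. Abandon the partner if the verified monomer is negative too.

This behavior is documented for just one protein pair, and binding demonstrates neither a native fold nor a cellular role. Covalently linked or irreversibly unfolding subunits cannot be assessed this way.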